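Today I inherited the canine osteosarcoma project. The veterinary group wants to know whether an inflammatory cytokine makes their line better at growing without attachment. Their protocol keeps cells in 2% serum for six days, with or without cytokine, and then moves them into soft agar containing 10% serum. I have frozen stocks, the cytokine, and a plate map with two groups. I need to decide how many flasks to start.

Those six days worry me. Low serum before harvest can leave competent cells almost unable to form colonies, and I cannot count on rich agar to rescue them. A cytokine that merely prevented that loss would seem to confer something new. I don't know whether dog cells respond this way, since the evidence is narrow, so I'll check.

I'll start a third flask, untreated and in 10% serum throughout, and plate equal viable numbers from all three. If cytokine cells outgrow only their 2% partners, I'll claim an increase under low serum and nothing broader.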